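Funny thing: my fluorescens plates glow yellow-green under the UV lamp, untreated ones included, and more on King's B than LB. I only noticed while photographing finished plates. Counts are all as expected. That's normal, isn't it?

Yes, that's completely normal. The glow is pyoverdine, the iron-scavenging pigment that gives Pseudomonas fluorescens its name. The cells make more when iron is scarce, and King's B is a low-iron medium designed to bring it out, so LB usually looks weaker. Your untreated plates glow because the lamp simply reveals pigment that is already there.

Since the colonies had already grown, photographing them won't have affected your counts. If you want to pick from those plates, do it before any further UV exposure, particularly with a germicidal lamp. For photographs, 365 nm against a dark background works well. Keep the exposure fixed between plates and wear UV eye protection.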